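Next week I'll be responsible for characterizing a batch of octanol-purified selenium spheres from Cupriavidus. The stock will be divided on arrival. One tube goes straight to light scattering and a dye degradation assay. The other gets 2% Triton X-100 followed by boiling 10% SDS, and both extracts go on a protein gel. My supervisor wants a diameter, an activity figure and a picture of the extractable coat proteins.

Most people would simply extract the proteins, run the gel, and measure size and activity on the other tube. Is there any reason for me to do more?

Detergents cause trouble when the washed particles are later sized or put to use. Triton takes off less cap than boiling SDS but can leave the particles more aggregated. What SDS does to diameter differs among labs for no known reason, from nothing significant to stepwise growth with cap loss, even for the same strain. Anyone using washed particles should therefore check their aggregation and cap composition separately.

But my stock is divided before any detergent goes in. The diameter and activity both come from untreated particles. From the second tube I want only the proteins released into solution, and clumping of the spent particles cannot reach the first tube.

I need no wash comparison here. I'll spin out the extracted particles, prepare the supernatants in sample buffer, and run them beside a ladder. Then I'll report the bands as detergent-extractable proteins, together with the untreated diameter and activity.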